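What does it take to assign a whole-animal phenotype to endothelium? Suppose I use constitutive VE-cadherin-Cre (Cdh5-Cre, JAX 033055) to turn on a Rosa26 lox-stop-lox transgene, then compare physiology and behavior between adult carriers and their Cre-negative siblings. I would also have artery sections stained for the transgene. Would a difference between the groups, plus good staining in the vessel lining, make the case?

Not if sensory neurons can influence your measurements. In C57BL/6 mice with Rosa26 HyPer-DAAO, that driver also reaches almost all nodose and lumbar dorsal root ganglion (DRG) neurons. Other alleles need checking for the same pattern, and artery sections won't do that.

Put your allele under Tie2-Cre (JAX 008863), show that it is active in vessels with each driver, and repeat under matching conditions.

Is that certain to solve it? No. With HyPer-DAAO, Tie2-Cre gives arterial expression with nothing detectable in DRG neurons, but its sparing of nodose neurons is not established. Both drivers can target blood cells, too. Stain DRG from untreated adults for the transgene, NeuN and an endothelial marker, adding the nodose whenever your organ has vagal sensory input. Use vessels and Cre-negative allele carriers as positive and negative controls.

A phenotype unique to Cdh5-Cre points toward neurons, possibly with vascular help. One shared by both supports endothelium, provided Tie2-Cre spares the relevant neurons. Run the second cross before making the claim.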